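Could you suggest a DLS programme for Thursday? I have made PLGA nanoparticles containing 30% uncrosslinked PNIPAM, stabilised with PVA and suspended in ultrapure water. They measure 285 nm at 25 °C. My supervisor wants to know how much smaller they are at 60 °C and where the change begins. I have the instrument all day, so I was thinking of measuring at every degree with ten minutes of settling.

Plan two runs. These particles end up smaller the faster they cross their transition, and waiting in water does not close the gap, so your schedule could conceal nearly all the shrinkage.

First, measure at 25 °C, heat uninterrupted to 60 °C at 10 °C/min or more, and read after about 30 seconds. Report 100 × (1 − hot diameter/cold diameter) with the achieved rate, weighting, medium and time since heating.

Then reset at 25 °C and step by single degrees from 30 to 36 °C, solely to find the onset.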